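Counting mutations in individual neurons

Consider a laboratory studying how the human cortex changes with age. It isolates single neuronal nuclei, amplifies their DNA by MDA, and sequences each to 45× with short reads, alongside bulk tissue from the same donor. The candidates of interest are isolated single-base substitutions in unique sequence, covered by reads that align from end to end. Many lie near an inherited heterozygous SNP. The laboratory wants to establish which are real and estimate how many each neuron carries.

Apply the conventional test of perfect linkage, keeping a substitution only when all good-quality reads from its haplotype carry it. A mutation present in the cell occupies both strands of one chromosome copy. A copying error or a lesion on one strand usually leaves a mixture of altered and unaltered molecules from that copy.

This rule needs loosening when the variants are deletions. Reads crossing a deletion junction can be mismapped or clipped incorrectly and then scored as reference, which justifies forgiving one apparent contradiction. Here, however, the variants are single-base changes in fully and uniquely aligned reads. There is no junction to misplace, and a confidently read reference base is real evidence against the candidate. Forgiving it would chiefly let in more artifacts.

The work therefore follows the usual course.

1. Identify confident heterozygous SNPs in the bulk sample.

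2. Call substitutions in each nucleus, applying ordinary duplicate, base quality and mapping quality filters. Set aside those seen in bulk and those where bulk coverage is too low to exclude inheritance.

3. Collect reads or pairs covering both the candidate and a SNP, and require at least two that carry the new base.

4. Retain the candidate if the new base travels with just one SNP allele and every qualifying read with that allele carries it.

5. Examine the candidate rate per eligible position at each level of support. Some artifacts show perfect linkage by chance when reads are few, so choose a minimum support for each nucleus that holds the estimated false discovery rate below the chosen limit, commonly 10%.

6. Extrapolate the error-corrected rate from the positions that could be tested to the whole genome.

Report the testable fraction with each estimate, and note that the extrapolation assumes a similar mutation rate in the rest of the genome.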